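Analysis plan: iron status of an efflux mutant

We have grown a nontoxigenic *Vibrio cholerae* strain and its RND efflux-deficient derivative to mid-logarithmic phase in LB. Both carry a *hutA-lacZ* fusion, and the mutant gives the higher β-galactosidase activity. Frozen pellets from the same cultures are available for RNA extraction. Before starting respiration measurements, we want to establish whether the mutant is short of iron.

Efflux loss activates Cpx, which induces *hutA*, so this fusion cannot establish iron shortage. We will calculate mutant-to-parent transcript ratios for *hutA*, *irgA*, *tonB1* and *vibF*, then repeat with *cpxR* deleted from both strains. If only *hutA* rises, and the rise requires CpxR, we will report Cpx activation with no evidence of iron limitation in LB. If several targets remain elevated without CpxR, we will report support for Fur derepression. Suppression by added iron will not count toward either conclusion, because iron, like removing siderophore synthesis, also turns off Cpx.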